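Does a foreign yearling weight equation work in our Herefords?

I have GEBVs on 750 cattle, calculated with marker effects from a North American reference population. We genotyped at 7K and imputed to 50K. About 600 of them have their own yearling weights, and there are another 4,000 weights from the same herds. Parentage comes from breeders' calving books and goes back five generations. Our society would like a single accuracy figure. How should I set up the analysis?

Best answer: Imputation from 7K and parentage from calving books are what catch my eye. Both can introduce errors that stop a GEBV from following the recorded pedigree. People often assume a marker sum has a heritability of one and lock its residual at zero, but with such data the estimate can be as low as about 0.4. Let your data determine that residual.

First, discard records from any cattle in the reference population. Keep the remaining weights and the whole pedigree.

Next, fit the GEBV by itself with a mean, an animal effect and a residual. If its heritability is plainly short of one, look for wrong sires, mixed samples and poor imputation. Repeat this for any other equation you try.

Then run bivariate REML, adding yearling weight with its fixed, animal and residual effects. The genetic structure is G ⊗ A, with unstructured G and pedigree matrix A. **Estimate both residual variances and their covariance**, which you need because 600 cattle have both observations. Begin with univariate variances, small covariances and at least 5% of GEBV variance in the residual. Require only that the matrices stay positive definite.

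Dams still affect yearlings, so add maternal genetic and maternal permanent environmental effects if your records support them. G then becomes 3 × 3, with all covariances estimated.

Your accuracy is cov(a,g)/√[var(a) × var(g)], where a and g are the direct additive effects for weight and GEBV.

If the GEBV residual settles at zero, you can hold it near there and remove the residual covariance. Otherwise, locking it should cost about 30% of the correlation at a heritability of one half, while ignoring a positive residual covariance should raise it. That is theory, so try the locked model as a sensitivity check.

Finally, give the society GEBV heritability and standard errors too. With only a few thousand weights, the accuracy's standard error could easily be 0.15 to 0.35. Also ask whether Herefords were in training, because no residual structure fixes an unsuitable equation.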